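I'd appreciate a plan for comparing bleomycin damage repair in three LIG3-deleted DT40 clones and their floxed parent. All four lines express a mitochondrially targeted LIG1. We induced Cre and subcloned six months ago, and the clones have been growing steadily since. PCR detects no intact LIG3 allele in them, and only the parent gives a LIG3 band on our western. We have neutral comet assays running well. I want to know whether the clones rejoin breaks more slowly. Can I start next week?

Yes, go straight to a side-by-side repair comparison with the parent, accepting your PCR and western as evidence of loss.

Timing becomes a problem in the days just after LIG3 deletion is induced. Extract ligation then fails by days 2 to 3 while the band remains, and unrescued cells begin dying around day 4. Such experiments are scheduled by plasmid joining in whole-cell extracts, which chiefly reflects LIG3. Labs differ on that mismatch, so anyone using fresh inductions should compare band and activity themselves. Your clones, however, have been dividing for six months. Their original LIG3 has long since been diluted away, and the mitochondrial ligase keeps them alive, so there is no window to locate.

1. Grow all four lines to a similar density in log phase, and record viability and cell cycle distribution.
2. Choose a short bleomycin pulse that gives clear comet tails without saturating the assay.
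3. Treat the lines together, keeping an untreated sample of each. Wash out the drug and collect cells immediately and at several points over about four hours.
4. Chill samples promptly, and include parent and clones in each electrophoresis run. Score coded slides for percent tail DNA.
5. Calculate the damage remaining as (signal at time t − untreated signal)/(signal at time zero − untreated signal).
6. Repeat on at least three separate days, treating each experiment as a replicate. Plot the clones separately so that one unusual clone cannot drive the conclusion.

If all three are slower, test whether restoring nuclear LIG3 corrects the delay. If they match the parent, conclude that LIG3 is dispensable for the rejoining this assay can detect. That would be reasonable, because LIG4 seals most double-strand breaks in cells and LIG1 can serve the alternative pathway. Asking about that pathway specifically would require disabling canonical end joining.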